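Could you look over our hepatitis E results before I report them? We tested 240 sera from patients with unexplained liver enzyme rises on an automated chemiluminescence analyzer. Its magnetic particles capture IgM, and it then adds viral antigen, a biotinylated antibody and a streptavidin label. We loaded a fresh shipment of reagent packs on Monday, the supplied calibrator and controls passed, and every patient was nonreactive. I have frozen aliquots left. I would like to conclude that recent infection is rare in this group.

Reporting now could label infected patients as uninfected. Their signal needs the capture antibody, specific IgM, antigen, detection antibody and label to work together. If the supplied calibrator and positive control are biotinylated IgM, they link the particles straight to streptavidin and glow even when the antigen or detection antibody is dead. Ignoring false positives, apparent prevalence equals true prevalence times sensitivity, so a dead pack gives zero in any group.

1. Hold all 240 results as unverified. Repeating them with only the supplied controls will settle nothing.

2. Obtain independently confirmed hepatitis E IgM serum, preferably weak but reliably reactive, because strong serum can conceal a partial loss. Include it and a negative serum in every run, and accept patient negatives only when it reads reactive. This is the decisive step.

3. Ask the manufacturer what the controls contain. Those made from specific IgM serum do test every link, and how many products use substitutes is unknown. If the analyzer permits, run them with and without antigen and detection antibody. Persisting light reveals a bypass.

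4. Screen this shipment, and future lots, with 8 to 10 known negative, weak and strong sera, ideally beside a working lot. Twofold dilution endpoints can expose smaller differences, but estimating sensitivity takes a larger panel.

5. If the screen fails, exchange reagents with working packs one at a time, where possible, to see which restores the signal. Do this only for troubleshooting, and notify the manufacturer.

6. Retest your aliquots with verified packs, another validated assay or a reference laboratory.

7. Chart the independent positive's light output and cutoff ratio by run and lot, with limits at the mean of repeated good runs plus or minus three standard deviations. Revalidate whenever components change.

Even a verified run can miss patients bled before IgM appeared, and these checks do not address cross-reactions.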